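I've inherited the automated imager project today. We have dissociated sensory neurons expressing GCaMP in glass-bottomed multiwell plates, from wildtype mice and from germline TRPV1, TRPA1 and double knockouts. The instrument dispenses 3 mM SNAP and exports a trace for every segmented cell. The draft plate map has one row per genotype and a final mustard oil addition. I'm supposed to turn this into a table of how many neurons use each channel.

What would an empty TRPV1 knockout row tell me? I'd be tempted to say that TRPV1 carries everything. But deleting it can also take away almost the whole TRPA1 response to SNAP, perhaps because its ongoing activity keeps TRPA1 functional. Blocking it briefly leaves most of that response. A large dose of mustard oil works anyway, so that addition can't certify normal sensitivity. Automation changes none of this.

The evidence is slim, the mechanism is untested, and labs get mixed results. Lidocaine and hemin still excite many TRPV1 knockout cells, so I can't reason from SNAP being weak. I need to check our cultures.

First, I'll record five minutes of SNAP, plot a histogram of fold changes, and put the threshold in the first trough after the background peak. I'll divide fast from slow onsets near one minute, checking that against our latencies.

Second comes the essential change to the map. Wildtype wells get 1 µM BCTC or 100 µM AP-18 three minutes early, to assign components to TRPV1 and TRPA1 respectively.

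Third, I'll pilot every genotype, exporting amplitudes too, since counts can conceal shrunken responses. I need about k/p cells for k responders at rate p, but if p matches the double knockout, more fields may just buy more background.

Fourth, I'll set deletion beside blockade, having confirmed that BCTC stops capsaicin responses. If the slow component disappears only with deletion, I'll suspect impaired TRPA1.

Fifth, I'll try bringing it back by stimulating PKA and PLC with 100 µM forskolin and 50 µM m-3M3FBS for ten minutes. Each genotype gets treated and untreated wells, and I'd expect only partial recovery.

Sixth, sensitized double knockouts must stay at background while still answering ATP.

My table will then need separate columns for the channel that carries a response and the channel that supports it.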